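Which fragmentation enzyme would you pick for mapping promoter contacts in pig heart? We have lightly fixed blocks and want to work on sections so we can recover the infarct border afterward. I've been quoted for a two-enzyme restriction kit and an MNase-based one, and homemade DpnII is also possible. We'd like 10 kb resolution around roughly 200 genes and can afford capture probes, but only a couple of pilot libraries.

I'd pick the two-enzyme kit. It gives more ligatable ends around each promoter than DpnII, and restriction digestion tolerates the mixture of muscle and scar better than MNase, which can overdigest one area while barely touching another. Titrating MNase could use up both pilots, and it mainly pays off at around 1 kb or finer. DpnII can comfortably reach 10 kb, so it is a good cheaper choice if your lab already has it working.

Start with sections around 8 to 10 µm thick, since restriction enzymes can digest thicker fixed sections poorly, even where MNase works. The limit may differ for heart and your kit, so digest a few thicknesses with its enzymes and compare the DNA on a gel, which costs no libraries. Then keep thickness constant, staining a neighbor with trichrome to map the border. Digest and ligate in place, then dissect before reversing crosslinks. Ask the supplier about your fixation and the reagent volume needed to cover a section. First take a spare section through the buffers and heating steps, since lightly fixed tissue can detach or disintegrate in SDS. If it falls apart, postfix in 1 to 2% formaldehyde for 10 minutes and quench with glycine.

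Design probes against the fragment ends around each transcription start site, using the kit's actual cut sites and masking repeats. Check the start sites against pig heart RNA-seq or H3K4me3 data, because the annotation is less complete than for human.

I'd spend one pilot on border and one on remote myocardium from the same heart, using the same chemistry. Pool sections to aim for a few hundred nanograms of DNA each, as capture cannot rescue a low-complexity library. Before making libraries, check that the DNA shifts down after digestion and back up after ligation. Then sequence a few million pairs before capture, looking for roughly a quarter or more of unique mapped pairs to be cis beyond 20 kb. If they pass, start with 30 to 50 million captured pairs each.

If the border digests poorly, dissect it from thicker sections first, isolate nuclei and run the same kit in a tube.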